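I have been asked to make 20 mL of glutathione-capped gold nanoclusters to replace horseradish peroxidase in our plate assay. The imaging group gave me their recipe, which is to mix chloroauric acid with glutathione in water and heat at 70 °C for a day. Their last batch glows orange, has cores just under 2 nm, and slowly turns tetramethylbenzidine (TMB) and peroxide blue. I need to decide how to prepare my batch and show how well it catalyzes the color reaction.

There is no base in that recipe, so the clusters grow at about pH 2. That suits luminescence, but I need a catalyst, and growth at pH 10 should give roughly 30 times the activity. Size and ligand content come out similar either way, so routine characterization would never tell me what I had lost.

I will mix 14.72 mL water with 2.00 mL of fresh 20 mM HAuCl₄, then quickly add 3.00 mL of 20 mM reduced glutathione. The step that matters most comes next. Before any heating, I will add 280 µL of 1 M NaOH, seven equivalents per gold, confirm that the pH is about 10, and adjust it if necessary.

The flask then gets 24 hours at 70 °C and 500 rpm. I will keep borohydride and ethanol out, since they tend to give weaker catalysts. Afterward I will exchange into phosphate-buffered saline three times on 10 kDa centrifugal filters, at 5,000 × g for 15 minutes each, and filter at 0.22 µm. The cores should be near 1.7 nm.

The evidence for this gain is limited, and the volumes are scaled up from small reactions, so I also want a small batch without NaOH. I will compare the two at equal gold concentration in TMB with 1 M peroxide at about pH 3. The readout stays acidic because activity drops in neutral buffer. My measure will be the initial linear slope at 652 nm minus that of a cluster-free blank, and I will dilute if the trace bends early. The glow will play no part in my choice.

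If the difference is small, I will recheck the synthesis pH and try several NaOH doses. I should treat pH 10 as a good starting point, since the true optimum may lie higher.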